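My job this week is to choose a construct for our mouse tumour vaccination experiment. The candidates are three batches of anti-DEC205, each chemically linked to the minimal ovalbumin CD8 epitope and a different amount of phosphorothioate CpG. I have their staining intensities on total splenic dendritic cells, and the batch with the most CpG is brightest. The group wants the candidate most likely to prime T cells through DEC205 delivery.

Picking the brightest batch could mean choosing the least selective vaccine. CpG can bind cells independently, and this short epitope can too, so extra fluorescence may owe nothing to DEC205.

I first need to split the cells into CD8α+ and CD8α− subsets and compare each candidate with an equally loaded isotype, below saturation. I will preincubate for 15 minutes with unlabelled anti-DEC205 (100 µg/ml), free epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), singly and combined. From median fluorescence I will calculate (unblocked − blocked)/(unblocked − background). These fractions need not total one, since routes can mask each other. The existing evidence is mostly qualitative, so I need my own values.

If free epitope displaces staining, I will propose genetically fused whole ovalbumin, then retest after attaching CpG, which can restore unwanted binding.

Even clean staining cannot select the winner. I will base the recommendation on uptake and priming in mice against the matched isotype, because with minimal peptide plus CpG, the targeted version may actually prime worse.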